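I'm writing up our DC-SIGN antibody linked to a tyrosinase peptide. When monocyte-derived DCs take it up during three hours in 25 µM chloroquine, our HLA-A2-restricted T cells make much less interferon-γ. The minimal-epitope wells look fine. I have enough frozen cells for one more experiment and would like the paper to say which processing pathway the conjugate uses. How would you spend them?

Stain HLA-A2 first. Chloroquine can lower it while abundant epitope still stimulates normally. Evidence is limited, so calculate your own background-subtracted drug-to-vehicle fluorescence ratios for every donor, inhibitor and activation state, matching assay exposures. If HLA-A2 falls, you cannot separate impaired processing from reduced MHC-I availability.

Use the remaining cells for epoxomicin, MG132 and a cathepsin S inhibitor, interpreting only treatments that preserve HLA-A2 and viability. Assign pathways separately with and without 100 ng/ml LPS added alongside the conjugate, because TLR4 stimulation can make its presentation depend on proteasomes.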